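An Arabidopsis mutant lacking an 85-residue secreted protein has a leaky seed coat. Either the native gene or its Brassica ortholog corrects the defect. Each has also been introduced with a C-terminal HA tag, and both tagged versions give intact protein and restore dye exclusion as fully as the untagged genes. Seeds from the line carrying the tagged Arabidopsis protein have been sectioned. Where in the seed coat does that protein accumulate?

The usual approach equates anti-HA staining with the protein's location, and its weakness is that inactive fusions stain too. Signal arises as tagged protein plus background, so subtracting the signal of an untagged control gives the fusion's distribution. Linking that distribution to working protein additionally requires rescue by the fusion. That link is missing when only a tagged ortholog has rescued, since tag tolerance can differ completely between orthologs. Here the tagged Arabidopsis protein itself rescues fully, so the link holds. Stain the sections beside untagged controls and interpret them normally.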